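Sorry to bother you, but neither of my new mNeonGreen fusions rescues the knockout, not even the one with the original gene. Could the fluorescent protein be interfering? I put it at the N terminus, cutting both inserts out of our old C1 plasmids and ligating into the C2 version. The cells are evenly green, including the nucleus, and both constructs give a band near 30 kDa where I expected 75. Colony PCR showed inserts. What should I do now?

Your inserts are most likely out of frame. C1 and C2 vectors have different reading frames at the cloning site, so moving an insert between them with the same enzymes usually shifts it. You would get mNeonGreen (about 27 kDa) plus a short tail before a stop codon, which fits the 30 kDa band, the even green signal and both failed rescues. Colony PCR can't detect that, and nothing so far suggests the tag is interfering.

Here is what I'd do:

1. Assemble the cloning in a sequence editor today and translate from mNeonGreen through the junction. An early stop giving about 30 kDa would all but settle it.
2. Send both plasmids for whole plasmid sequencing. This also catches the less likely causes, a stop codon carried over at the junction or a reversed insert if you used one enzyme or compatible ends.
3. If the frame is shifted, ligate the same fragments into the C1 version of mNeonGreen, checking the predicted translation first. If you don't have that vector, restore the frame by adding or removing one or two bases at the junction by mutagenesis. Gibson assembly also works, and lets you fix orientation, remove a stop or add a flexible linker of about ten residues.
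4. Sequence two or three clones of each, transfect, and blot after 24 to 48 hours. Look for the 75 kDa band before spending time on the rescue, because green cells alone don't show that the fusion is being made.
5. Repeat the rescue with mNeonGreen alone as the negative control and the untagged original gene as the positive. Your old C1 fusion will also do if it is known to rescue.

If the full length fusion then fails while the untagged gene works, move mNeonGreen to the C terminus, remembering to remove the gene's stop codon.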